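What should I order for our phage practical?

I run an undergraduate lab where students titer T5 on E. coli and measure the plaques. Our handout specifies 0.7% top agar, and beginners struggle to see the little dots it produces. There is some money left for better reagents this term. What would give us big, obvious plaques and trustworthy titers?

Save your money and use your regular agar at 3 g per liter, which is 0.3%. Recipes with 0.5–0.75% can hide enough plaques to put titers severalfold low. Agarose looks like the premium option, but at an equally low percentage you may get fewer plaques with only half the width, or less. This hasn't been tested widely, so before class, put one set of dilutions into 0.2%, 0.3% and 0.5% agar under matching conditions. If replicate counts have leveled off by 0.3%, put that in the handout.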